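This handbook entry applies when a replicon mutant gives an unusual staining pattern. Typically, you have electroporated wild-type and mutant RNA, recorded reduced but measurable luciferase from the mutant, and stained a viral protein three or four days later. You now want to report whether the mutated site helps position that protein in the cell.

Lower replication can by itself change how viral staining looks, so the decisive controls are other weak replicons.

1. Select two equally impaired mutants from a functionally unrelated region, because nearby changes may share your mutant's mechanism.
2. Verify the match on imaging day. Divide luciferase by its four-hour value to correct for input, normalize to wild type, and confirm similarly reduced protein.
3. Image everything together at similar confluence, including wild type for reference and a polymerase-dead replicon for background.
4. Record punctum distance to the nucleus separately from punctum number in random positive cells, because numbers can drop without redistribution.
5. Call a change specific only when the matched controls lack it. Even then, it may not cause the replication defect.
6. Check any plasmid result, normal or abnormal, in replicating cells, because expression systems can give different patterns. Mutants that cannot replicate at all still need an expression system.
7. Repeat independently in your own cell line, since other laboratories have had mixed results.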